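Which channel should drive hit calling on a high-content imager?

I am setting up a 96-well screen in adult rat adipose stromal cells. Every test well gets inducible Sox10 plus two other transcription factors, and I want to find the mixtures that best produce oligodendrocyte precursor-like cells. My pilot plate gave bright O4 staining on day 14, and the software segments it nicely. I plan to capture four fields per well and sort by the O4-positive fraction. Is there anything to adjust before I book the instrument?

Best answer: Call hits on myelin-associated glycoprotein (MAG) plus shape, and move your booking later. Sox10 by itself makes these cells proliferate and display O4 while they stay flat and vacuolated, so your software could accurately count many unconverted cells. The first real converts emerge at three to four weeks, well after your pilot ended.

MAG is missing from the starting cells and comes on unusually early in this conversion. MBP, MOG, CNPase and O1 are poor substitutes because untreated cells already have them.

1. Put empty-vector and Sox10-only wells on each plate, in the screening medium. Drop any ranking marker that is widespread in either.
2. Keep the transgenes induced in serum-free medium with EGF, bFGF and PDGF-AA.
3. Fix duplicate plates at roughly four and six weeks, using 4% paraformaldehyde for ten minutes.
4. Stain MAG and nuclei, permeabilizing if your antibody needs it. Keep O4 as supporting information in separate, unpermeabilized wells.
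5. Derive the MAG cutoff from the empty-vector wells. Have the classifier require MAG, a small soma and branched processes together, since partial cocktails can branch without MAG.
6. Tile the entire well. Four fields can miss sparse colonies, and there is no validated field number.
7. Sort by 100 × converted cells / intact nuclei, relative to Sox10 alone. Export colony counts and the Sox10-positive fraction too, because selective growth also moves the percentage.

For hits, test endogenous Olig2 with untranslated-region primers, look for connexins 29 and 47, and confirm ensheathment of several axons in coculture. Withdraw induction for two weeks to assess stability. Check myelin protein zero and periaxin as well, since Schwann cells also make MAG.

This advice rests on qualitative work from one laboratory, so compare both stains in your Sox10-only wells to see how far O4 overcounts.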